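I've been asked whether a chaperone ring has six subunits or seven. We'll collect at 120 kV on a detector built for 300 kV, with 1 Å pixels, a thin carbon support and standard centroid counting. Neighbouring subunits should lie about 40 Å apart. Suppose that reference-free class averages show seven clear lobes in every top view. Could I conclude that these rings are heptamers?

Each electron's position will be a weighted mean, and a mean strays when the distribution has a one-sided tail. At this voltage that happens in events of five or more pixels, probably through backscatter. For those, the brightest pixel beats the centroid, and sharing the count evenly over the footprint does better again.

To mislead me, though, the displacement would have to approach the scale of the feature I'm reading. An error of a pixel or two is an ångström or two, against a spacing of forty. Its direction is also unrelated to the ring, so it can soften fine detail but can't turn six lobes into seven.

I'll keep standard centroid counting and classify as planned. If seven clear lobes appear with no symmetry imposed, I'll report those rings as heptamers.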